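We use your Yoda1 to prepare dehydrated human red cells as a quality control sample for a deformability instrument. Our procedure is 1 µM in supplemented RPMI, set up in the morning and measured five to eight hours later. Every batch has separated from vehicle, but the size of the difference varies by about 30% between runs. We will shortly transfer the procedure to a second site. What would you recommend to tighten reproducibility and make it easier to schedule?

Fix the incubation time first, as that three-hour window is the likeliest source of variation. In RPMI/Albumax, 1 µM Yoda1 takes roughly six hours to dehydrate cells detectably, so you are probably measuring while the response is developing. Your supplements may change this, so run three blood lots at 3, 6, 8, 16, 20 and 24 hours, then choose a convenient window where the response is flat. Overnight setup is an option if the response holds without hemolysis. Otherwise, specify eight hours, within 15 minutes.

For easier scheduling, try HEPES saline with 2 mM calcium, where the same dose dehydrates cells within 30 minutes. Validate the size and stability of that response before switching.

Next, standardize dosing with single-use DMSO aliquots, rapid mixing into warm medium and 0.1% final DMSO. Fix the hematocrit and supplement lot, which can affect free Yoda1, along with temperature, pH and blood age. Try 3 and 5 µM too, rechecking the timing, since a near-maximal dose tolerates small errors better.

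For transfer, run split blood samples at both sites to separate donor from site effects, and set acceptance limits on the difference from paired vehicle.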